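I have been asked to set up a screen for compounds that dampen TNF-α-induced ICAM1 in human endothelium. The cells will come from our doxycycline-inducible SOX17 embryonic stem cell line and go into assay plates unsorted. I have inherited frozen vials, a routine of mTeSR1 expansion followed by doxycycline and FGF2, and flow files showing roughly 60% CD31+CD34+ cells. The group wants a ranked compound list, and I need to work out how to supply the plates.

The usual approach is to expand in mTeSR1 and tune only the induction, but that overlooks the effect of the maintenance medium on purity. With so many incompletely converted cells in each well, my ranking could partly reflect their responses. Growing the stem cells in albumin-free E8 beforehand may add about thirty percentage points of purity, which extra FGF2 is unlikely to deliver.

I will therefore give them three E8 passages as a starting point. Induction will use at least 500 ng/mL doxycycline for five days, with replating at lower density on day 2 and 25 ng/mL FGF2 from then until harvest. Since the E8 benefit is known from just one line, I will treat an mTeSR1 culture identically and compare CD31/CD34 co-staining and VE-cadherin on days 5–8.

The purer preparation will go into EGM-2 with SB431542 for expansion, where I expect CD34 to decline. Before screening any compounds, I will confirm acetylated LDL uptake, tube formation and the ICAM1 response itself.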